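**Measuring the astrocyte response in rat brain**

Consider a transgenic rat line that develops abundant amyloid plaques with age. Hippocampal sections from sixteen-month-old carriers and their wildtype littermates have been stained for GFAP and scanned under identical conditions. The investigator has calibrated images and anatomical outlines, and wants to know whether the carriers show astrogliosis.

Total GFAP coverage can fall below wildtype despite focal astrogliosis, because astrocytes cluster around plaques while those elsewhere may lose GFAP. Therefore, measure clustered coverage too. Apply one fixed threshold, then size-filter that same mask, starting at a minimum of 1400 µm². This cutoff comes from mice, so tune it on pilot images to exclude most isolated astrocytes, then fix it. Report both positive and retained area as percentages of each subregion, since they can move oppositely. Findings vary between laboratories, so check your own overlays and try nearby settings.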